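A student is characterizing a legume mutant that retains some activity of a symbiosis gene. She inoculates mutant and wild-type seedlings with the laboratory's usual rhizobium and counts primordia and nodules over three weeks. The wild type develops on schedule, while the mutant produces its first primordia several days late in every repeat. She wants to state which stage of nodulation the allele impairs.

**Question 1. Do her repeats establish that the allele impairs nodule initiation?**

They establish a delay with this bacterium. A suboptimal partner can make a weak allele appear to fail earlier and more severely, concealing what the gene does later. Wild-type plants may keep normal timing with that same partner, so the control gives no warning, and repeats only reproduce the pairing.

**Question 2. What experiment should she run?**

Above all, she should compare her usual strain with a highly compatible one. If none is known, she can rank candidates by wild-type shoot dry weight under low nitrogen. The procedure is as follows.

1. Inoculate both genotypes with each strain in parallel, at equal density. Add a null allele if available.
2. Score root hair curling and infection threads around day 3, using lacZ- or GUS-marked bacteria.
3. Count primordia, white nodules and pink nodules separately near days 4, 10 and 18, adjusting to wild-type development.
4. At about three weeks, measure acetylene reduction as nanomoles of ethylene per milligram of nodule per hour. Record the pink proportion too, since a few nodules may fix well while most stay white.
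5. At about four weeks, section pink nodules made with the compatible strain. Look for too few uninfected cells, disorganized symbiosomes and excess starch.
6. Weigh dried shoots at about eight weeks.

**Question 3. How should she interpret the outcome?**

She should compare mutant with wild type within each strain, then test whether that difference changes between strains. Defects present with both belong to the allele under her conditions, and those that change are strain-dependent. With only one strain, she must name it, mention any known poor compatibility and leave the stage open. Evidence for this effect is narrow and its mechanism unknown, so her own comparison must show how much it matters in her plant.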